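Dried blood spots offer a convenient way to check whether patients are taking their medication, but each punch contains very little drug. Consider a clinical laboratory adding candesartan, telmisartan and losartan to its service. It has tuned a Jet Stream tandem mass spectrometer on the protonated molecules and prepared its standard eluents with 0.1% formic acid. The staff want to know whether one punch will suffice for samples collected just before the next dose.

All three drugs are sartans being measured as [M+H]+ on a Jet Stream source, a combination in which the additive matters unusually much. Exchanging formic acid for 1 mM ammonium fluoride can lift the response of most sartans by an order of magnitude. Someone allowing for only a doubling might skip the change and ask for more blood unnecessarily. The benefit does not extend to acids generally, as herbicides and perfluorinated acids in negative mode respond much the same either way.

Before fixing the sample size, run replicate 2 µL injections of a 5–10 ng/mL solution with each eluent. Stronger solutions may saturate the detector and conceal the difference. Rinse the system well at the changeover, and allow for altered retention times. For each drug, divide the average area in fluoride by the average in formic acid. Then find the concentration giving a signal-to-noise ratio of 10 on the weaker transition.

The tenfold figure is a planning estimate from a single laboratory, and individual sartans may fall short. Check suppression in spiked blood spot extracts, and retain labeled internal standards.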